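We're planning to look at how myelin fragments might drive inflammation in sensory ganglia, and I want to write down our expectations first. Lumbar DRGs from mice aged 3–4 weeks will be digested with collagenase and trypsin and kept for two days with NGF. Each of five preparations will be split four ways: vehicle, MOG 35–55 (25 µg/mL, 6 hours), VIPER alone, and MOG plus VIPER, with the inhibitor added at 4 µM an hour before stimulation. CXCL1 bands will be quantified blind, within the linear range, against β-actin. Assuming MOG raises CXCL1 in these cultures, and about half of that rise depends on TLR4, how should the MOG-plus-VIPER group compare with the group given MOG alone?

I'll start with the amounts. MOG 35–55 is about 2.6 kDa, so 25 µg/mL is roughly 10 µM, against 4 µM VIPER. That excess shouldn't matter, because VIPER acts inside the cell on TLR4's adaptor proteins and does not compete with the stimulus. Low micromolar doses are in its working range for mouse cells, and an hour allows uptake. Some peptide will degrade over seven hours, but it should cover the early signalling that drives CXCL1 transcription.

Could a cell-penetrating peptide suppress CXCL1 nonspecifically? To mimic the expected effect, it would have to remove about half the induction. I would worry about that at tens of micromolar, but it is unlikely at 4 µM. VIPER alone will reveal gross toxicity or a baseline shift, although a matched control peptide would test specificity more directly.

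I also wonder about secretion, since CXCL1 leaves cells within roughly an hour, well short of the six-hour exposure. A lysate band therefore reflects recent production more than total output. That weakens the signal, but both groups are sampled alike, so the comparison should hold if the bands are measurable.

I expect MOG plus VIPER to give less CXCL1 than MOG alone, landing about halfway back to baseline. If vehicle is 1 and MOG is 3, for example, the combination should be near 2, or slightly higher with incomplete inhibition, while VIPER alone stays near 1. Within each preparation, I would compare the combination minus VIPER alone with MOG minus vehicle, expecting a ratio of roughly 0.5.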